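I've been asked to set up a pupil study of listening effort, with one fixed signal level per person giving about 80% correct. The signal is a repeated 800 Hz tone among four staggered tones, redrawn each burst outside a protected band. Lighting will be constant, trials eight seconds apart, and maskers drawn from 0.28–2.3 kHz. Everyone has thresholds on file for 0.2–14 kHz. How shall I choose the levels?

The filed thresholds come from a task in which the distractors had much more room to scatter. Bunching sparse, unpredictable distractors around a target can hurt detection out of all proportion to their energy, probably because it no longer sounds like a separate thing.

If I added a few decibels for density, my signal could sit well below threshold, especially for the best listeners. They would guess or give up, and I might read their small pupil responses as easy listening.

A three-octave range around the signal can cost roughly 20 dB with this masker, even with the same protected band, and the cost varies too much between people for one correction. I'll measure each person in quiet, then with four tones within a third of an octave of 800 Hz at the planned level and timing. That gives my first estimate of the new threshold. Starting above it, I'll track 80% correct with the actual 0.28–2.3 kHz masker, and confirm that level in a short block before recording pupils.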